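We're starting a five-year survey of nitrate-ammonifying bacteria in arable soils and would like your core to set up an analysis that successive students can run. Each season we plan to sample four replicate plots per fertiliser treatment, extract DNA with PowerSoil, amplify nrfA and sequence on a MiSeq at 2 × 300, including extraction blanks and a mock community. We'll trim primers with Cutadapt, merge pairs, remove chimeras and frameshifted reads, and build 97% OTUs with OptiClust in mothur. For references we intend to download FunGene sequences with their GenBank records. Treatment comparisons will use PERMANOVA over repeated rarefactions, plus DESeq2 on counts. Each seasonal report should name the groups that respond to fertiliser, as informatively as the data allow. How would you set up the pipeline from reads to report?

Working backwards from the report, I ask what a name attached to an OTU would actually reflect. It reflects similarity to a reference and whatever its depositor wrote. FunGene gathers sequences by profile matching, so its GenBank records can include environmental clones labelled only as uncultured bacteria, alongside related cytochromes. A best-hit search could therefore return an empty label when an informative relative ranks just below, or a confident species name when no close relative exists. Horizontal transfer of nrfA further loosens the link to taxonomy. A mock community of cultured strains could pass perfectly while soil sequences were badly named.

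Next I consider what would look like change if the soil stayed the same. OptiClust builds clusters from the sequences supplied, so separate seasonal runs will give different boundaries and identifiers. Successive students could mistake that reshuffling for ecological turnover.

The other risks seem covered. Short amplicons may read through into adapters, but Cutadapt handles that when trimming both ends. Frameshift and chimera removal limit artefactual diversity, blanks reveal contamination, and repeated rarefaction addresses unequal depth. DESeq2 properly receives unrarefied counts, although its results describe relative gene abundance rather than ammonification rates.

I would keep your sequence of trimming, merging, filtering, clustering and testing in one versioned workflow, with two additions. First, I would build a frozen reference tree of verified NrfA proteins, with related cytochromes as outgroups, taking taxonomy only from identified isolates and well-classified genomes. Each OTU would be placed on that tree and reported by clade and deepest supported rank, with its nearest named relative and percentage identity. Second, I would maintain a permanent OTU catalogue, fitting each season's reads with OptiFit and giving unmatched clusters new identifiers. Reports would then list each responder's stable identifier, supported name, effect size and adjusted significance. I am fairly confident that these steps address the main risks, though many soil responders will probably remain identifiable only to clade.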